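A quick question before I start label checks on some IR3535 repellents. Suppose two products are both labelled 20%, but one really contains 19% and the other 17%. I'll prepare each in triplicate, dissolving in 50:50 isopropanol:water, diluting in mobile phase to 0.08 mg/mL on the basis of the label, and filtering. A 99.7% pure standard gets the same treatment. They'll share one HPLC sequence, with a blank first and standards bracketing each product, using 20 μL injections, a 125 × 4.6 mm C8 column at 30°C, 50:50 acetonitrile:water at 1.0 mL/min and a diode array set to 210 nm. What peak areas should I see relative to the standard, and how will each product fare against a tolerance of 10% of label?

Your detector responds mainly to IR3535's amide absorbance, so area follows the amount injected. Diluting by label claim gives you actual concentrations of 0.076 and 0.068 mg/mL.

Area does vary inversely with flow, and 210 nm lies on a sloping part of the spectrum, while temperature mostly shifts retention. However, any steady offset affects standard and sample alike. You would need about 5–6% of uncorrected drift between them to change either verdict, whereas roughly 1% or less is normal, and your bracketing standards would reveal it.

Another ingredient could also absorb under the peak, but it would need to add about 6% to the weaker product's area to make it pass. That is unlikely with so much active ingredient relative to preservatives and fragrance. Without IR3535 you would expect essentially baseline there, and your diode array spectra should expose an aromatic interferent.

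Expect areas of about 95% and 85% of the standard, or 95.3% and 85.3% before correcting for its purity. A tolerance of 10% of label allows 18–22%, so the 19% product passes and the 17% product fails.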